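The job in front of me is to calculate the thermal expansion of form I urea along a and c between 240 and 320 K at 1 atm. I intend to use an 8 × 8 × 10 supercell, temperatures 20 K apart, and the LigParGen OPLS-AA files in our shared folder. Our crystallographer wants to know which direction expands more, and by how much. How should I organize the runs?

A rushed fit could give me expansion coefficients for something that is no longer a crystal. With LigParGen parameters, form I can collapse into a dense amorphous solid at 300 K. That is known from just one case, assessed by looking at the packing, but I can check it directly. Minimized lengths within a few percent of experiment won't exclude it, and neither will a good cohesive energy.

1. I'll prepare tabulated OPLS-AA and GAFF-D3, the urea-optimized GAFF with RESP-D3 charges. Our shared files are effectively a different force field. Their stronger charges probably overbind urea, but the carbon Lennard-Jones parameters differ too and there is an extra angle term, so I'll replace everything.

2. I'll run experimental form I for about 10 ns at 300 K and 1 atm with each set, including LigParGen's for comparison. Each axis must scale independently.

3. I'll watch the trajectories, which matters more than any average. I need the experimental arrangement to persist, with steady lengths near experiment and a equal to b on average. Jumbled molecules stuck in place mean failure. If everything fails, I'll examine my setup and try another force field.

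4. For passing models, I'll compare solution density and diffusion with measurements. Tabulated OPLS-AA should be within about 5% on density but diffuse too quickly, while GAFF-D3 does better on diffusion.

5. I'll equilibrate and sample at each temperature, inspect the packing again, and divide the mean box lengths by the numbers of unit cells.

6. I'll fit each length L against temperature and calculate α = (1/L)(dL/dT), using block averages for uncertainties.

Both replacements overestimate crystal density, so I'll report absolute lengths alongside the slopes. I'll begin with tabulated OPLS-AA and send our crystallographer coefficients only from runs that remain form I.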